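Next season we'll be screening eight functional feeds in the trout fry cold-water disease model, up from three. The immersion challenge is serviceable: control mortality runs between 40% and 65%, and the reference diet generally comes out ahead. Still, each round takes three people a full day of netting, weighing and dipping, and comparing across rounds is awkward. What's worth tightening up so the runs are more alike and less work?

The biggest gain is to run all eight feeds, the control and the reference diet in every round, then compare within rounds. Control mortality of 40–65% is workable for this model, so I'd keep the challenge and tighten the routine around it.

1. Make each round a complete block. Ten diets in two tanks each over three rounds is a reasonable start, but check power against your past tank variation. If space is short, rotate overlapping subsets, always including the control and reference.

2. Handle the fish once. Randomise them into their final tanks before the feeding period, and bulk weigh counted batches in tared water. One subsample near the end of feeding will reveal size differences between diets.

3. Challenge in the tank. Stop the flow, lower to a marked volume, aerate, add the inoculum and restart after your usual exposure time. This saves the most labour, provided the tanks have suitable containment and effluent treatment. Pilot it alongside the dip, because netting may be helping infection take. If mortality drops, use perforated tank inserts for a brief, timed lift or for dipping whole groups.

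4. Match the fry between rounds. Keep source, starting weight, days on feed and temperature consistent, since susceptibility falls as they grow. Book staggered egg batches now and screen each for Flavobacterium psychrophilum.

5. Prepare the inoculum identically. Use single-use vials from one frozen lot, with the same medium and harvest stage, and plate every bath, as OD only approximates viable dose.

6. Fix the scoring and analysis beforehand. Code the feeds, use the same humane endpoints and follow-up period, and fit a binomial mixed model with diet and round, plus tank as a random effect.

Record feed intake too, since an unpalatable diet can look like an ineffective one. With eight candidates, one may lead by luck, so save a final round to confirm the best two with more tanks.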